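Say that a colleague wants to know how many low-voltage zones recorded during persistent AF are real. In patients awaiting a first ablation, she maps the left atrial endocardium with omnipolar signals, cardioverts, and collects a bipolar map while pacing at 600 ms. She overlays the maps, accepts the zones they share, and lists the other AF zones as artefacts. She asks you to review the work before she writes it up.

Her only reference is paced at 600 ms, far slower than the atrium activates in AF. She has therefore changed the rate as well as the rhythm, and voltage at the disputed sites is sensitive to rate. Pacing at 250 ms brings back around nine-tenths of the zones that the slow map loses. She should expect her rule to discard about two reproducible zones per patient.

For the remaining cases, she should acquire both 600 and 250 ms bipolar maps before any ablation. The catheter, settings and pacing site should stay the same, and only beats with 1:1 capture should count. She should set an overlap rule in advance, pair points under 3 mm apart along the surface, and use a 0.5 mV threshold.

AF zones that are low on the slow map are fixed. Those low only on the fast map are functional, a term that describes rate dependence without asserting fibrosis. Those low on neither are unconfirmed. For patients with just the slow map, she should replace "artefact" with "normal at 600 ms, not tested at 250 ms".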